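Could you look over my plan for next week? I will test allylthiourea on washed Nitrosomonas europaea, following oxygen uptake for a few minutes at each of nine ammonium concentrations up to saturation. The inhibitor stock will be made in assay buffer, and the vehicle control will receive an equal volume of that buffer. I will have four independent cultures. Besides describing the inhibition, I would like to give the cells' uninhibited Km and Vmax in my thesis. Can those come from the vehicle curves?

Yes, they can. A vehicle curve can mislead when the vehicle is dimethyl sulfoxide (DMSO). In short respiration assays on this species, 0.1% DMSO lowers apparent Km and Vmax by about a third each without spoiling the fit. Results differ between labs, so anyone using that solvent should check full curves with and without it. Your stock is made in buffer, which means your vehicle curves are already free of organic solvent.

Divide each culture between vehicle and inhibitor, and keep the pH, temperature and added volume the same throughout. Convert the oxygen slopes to rates per unit of biomass. For each culture, fit v = Vmax × S/(Km + S), where v is the rate and S is the ammonium concentration, and confirm that the highest concentrations reach the plateau. Then compare the allylthiourea curves with the vehicle curves from the same culture.

You need no extra control. Report the mean vehicle Km and Vmax, with confidence intervals across your four cultures, as the uninhibited apparent kinetics under your assay conditions.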